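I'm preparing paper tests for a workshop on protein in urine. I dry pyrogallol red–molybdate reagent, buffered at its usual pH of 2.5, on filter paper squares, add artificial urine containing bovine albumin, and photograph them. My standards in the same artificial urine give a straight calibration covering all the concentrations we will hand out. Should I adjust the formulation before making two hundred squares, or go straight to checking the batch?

Go ahead at pH 2.5. Moving up about one unit can steepen calibrations when tetrabromophenol blue or bromocresol green is dried on paper, because their conventional recipes can be too acidic there. Your reagent is a metal–dye complex, and that advice does not carry over. Limited evidence suggests that a small increase adds only range, which you don't need, while pH 4 can spoil linearity. Make the batch, run triplicate blanks and standards in artificial urine with fixed lighting and timing, and check that separately spiked samples read correctly.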